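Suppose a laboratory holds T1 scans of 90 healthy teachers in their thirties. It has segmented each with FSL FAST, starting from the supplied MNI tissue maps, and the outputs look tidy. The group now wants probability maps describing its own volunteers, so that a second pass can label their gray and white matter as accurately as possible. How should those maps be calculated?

FAST estimates tissue classes iteratively, so its answer can depend on its starting point. Write teacher i's aligned gray matter map schematically as

Sᵢ = Tᵢ + b + eᵢ,

where Tᵢ is the truth, b is the shared error from MNI initialization, and eᵢ is individual error. Averaging gives

mean(S) = mean(T) + b + mean(e).

More scans shrink the last term but leave b, typically a gray matter deficit. Removing this source of error requires discarding the existing maps and segmenting each native brain without priors. Any other common error would also survive, so inspect those results.

Next, mean(T) should resemble the person being classified, which calls for age matching. These teachers form one decade. Average their intensity-matched, rigidly MNI-aligned scans, and repeat nonlinear registration and averaging until the template stabilizes. Warp the new partial volume maps there and average by tissue.

Finally, that anatomy must inform the final labels as well as the start. Register the averages to each teacher and rerun FAST with `-A` for the priors, `-a` for the transform, and `-P` to keep them active.

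This argument gives no value for b. Measuring the gain requires held-out manual labels.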